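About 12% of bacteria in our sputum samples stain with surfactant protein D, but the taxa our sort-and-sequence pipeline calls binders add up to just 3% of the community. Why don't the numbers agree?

They measure different things, so they needn't agree. The 12% counts stained events, while the 3% sums the input abundance of taxa that passed an enrichment threshold. My best bet is that most stained cells belong to abundant taxa that stain only partly.

For example, if Streptococcus makes up 40% of the community and 15% of its cells stain, it supplies half your positive events. Yet it is enriched only 1.25-fold and probably isn't called a binder.

You can check this with existing data. For each taxon, multiply its share of the positive fraction by 0.12, then divide by its share of the input to estimate the proportion stained. Your called binders should account for at most about a quarter of positive reads, so see what fills the rest.

The explanations to consider, likeliest first, are these:

- Partial binders miss the cutoff. Capsule, LPS and strain differences all vary within a taxon. Report the proportion stained alongside enrichment, and compare positive with negative fractions for better contrast. Even a fully stained taxon can enrich only about eightfold over input here.
- Some positive events aren't specifically stained bacteria. Sputum contains mucus, host debris and DNA that can bind SP-D, and antibody detection can pick up endogenous protein. Gate with a DNA stain, inspect sorted events under the microscope, and include a control without added SP-D. Lectin-dependent binding should fall with 10 mM EDTA or 100 mM maltose.
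- The sort carries bystanders. SP-D agglutinates bacteria, and mixed clumps flatten enrichment. Filter, dilute, sort slowly and reanalyse the positives for purity.
- Reads don't track cell numbers. Differences in 16S copy number, lysis and extracellular DNA distort the input. Use bacteria sorted through the parent gate as your reference.

Do the calculation first, then run the staining controls on two or three samples. If an abundant taxon explains the gap, stain several isolates of it from those samples to confirm.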